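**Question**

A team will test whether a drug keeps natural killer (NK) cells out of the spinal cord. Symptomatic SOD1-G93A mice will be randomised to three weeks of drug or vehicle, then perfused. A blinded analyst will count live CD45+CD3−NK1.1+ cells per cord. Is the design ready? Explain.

**Model answer**

The endpoint assumes that a marker stays exclusive in a new tissue. Other lineages may express it there, so changes in them get attributed to the target. Ly6G, a neutrophil marker, also labels the distal colon's lining, and protecting that lining can resemble neutrophil infiltration.

Here, a drug that merely quietened microglia might seem to block NK entry. In these diseased cords, microglia and CD45-high F4/80+ cells can bear NK1.1, apparently through real expression, so the gate can grow or shrink without any change in lymphocytes.

Since published results conflict, the team should first check its own mice by backgating onto CD45 versus CX3CR1. It should redefine the endpoint as CD45-high CX3CR1−F4/80−CD3− cells carrying NK1.1, NKp46 and CD49b, and report NK1.1+ myeloid cells separately for both arms.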